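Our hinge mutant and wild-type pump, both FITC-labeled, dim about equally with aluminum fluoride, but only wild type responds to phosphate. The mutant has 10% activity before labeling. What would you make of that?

I wouldn't take the equal dimming as evidence that the mutant works. Aluminum fluoride can quench FITC nonspecifically, so even a dead pump could dim. This may depend on pump and concentration, so add your exact mixture to free dye and denatured labeled membranes, watching pH. If either dims, drop that readout rather than subtracting it, since free and bound dye may respond differently. Compare beryllium and magnesium fluoride against phosphate instead.

That leaves low activity and no phosphate response. Much of the mutant could simply be misfolded, but if it is intact, I'd consider three explanations, in this order:

1. The equilibrium is shifted toward E1. A slow E1P to E2P transition could accompany this and explain the low activity. Expect weaker apparent vanadate affinity and some rescue under conditions favoring E2.

2. E2 is accessible, but E2P forms poorly or hydrolyzes quickly. Vanadate binding may then be nearer normal, with a weakened response to beryllium fluoride, which mimics the E2P ground state.

3. E2P forms, but the altered hinge no longer produces the movement FITC reports. You would see phosphorylation without a fluorescence change.

Run a phosphate titration on both proteins, from about 0.1 to 20 mM. Assuming SERCA or a close relative, use MES at pH 6.5, 10 mM MgCl2 and 2 mM EGTA, without sodium or potassium, with and without 20% DMSO to favor E2P. Match the phosphate stock's pH carefully and include a magnesium-free control, since slight acidification dims fluorescein too. Rescue would show that the probe works and point to the first two explanations.

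To separate those, titrate vanadate from about 0.1 to 100 µM. Record time courses with 50 µM AlCl3 in 2 mM fluoride only if that mixture passes the quenching controls and fully inhibits wild type. Slower dimming would then fit an E1 shift.

If nothing restores the response, measure phosphoenzyme directly with radioactive phosphate and an acid quench. Normal levels per pump support the third explanation. To find the step that actually limits turnover, follow with radioactive ATP and an ADP chase, using unlabeled protein because FITC blocks ATP binding. Persistently ADP-sensitive phosphoenzyme would place the bottleneck at the E1P to E2P transition. Little phosphoenzyme from either substrate would suggest mostly inactive protein.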